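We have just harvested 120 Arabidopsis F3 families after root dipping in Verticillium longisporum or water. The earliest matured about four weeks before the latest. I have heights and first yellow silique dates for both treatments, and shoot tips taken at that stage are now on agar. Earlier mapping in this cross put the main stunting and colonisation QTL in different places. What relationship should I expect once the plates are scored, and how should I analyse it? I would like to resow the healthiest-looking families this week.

Expect a loose tendency for your healthiest-looking families to be the most colonised, and wait for the plates before choosing. Separate QTL do not ensure independence. In this system, slow families can be both more stunted and less colonised, which connects the traits through development time.

1. Use days to first yellow silique in the water controls as development time, D. Infection speeds up slow families more, so the inoculated dates are distorted.

2. Divide each family's mean inoculated height by its control mean to obtain H. This allows for inherited dwarfing.

3. Score C as the percentage of tips with outgrowth. Your matched harvest stage is right, since shoot invasion starts around flowering. If many families approach 100%, quantitative PCR will separate them better.

4. Make the key prediction by multiplying r(H,D) by r(C,D). You can calculate the first today. If both lie around −0.5 to −0.6, development alone gives a correlation between H and C of about +0.3. Choosing on appearance would then mildly favour susceptibility to fungal spread.

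5. See how much association is left after allowing for D, using [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)]. Resample families with replacement to get an interval. Little may remain, though that would not show that development is the cause.

6. Run the experiment again in a different season, including the parents and a few shared families, and analyse it on its own. Stunting ranks can reverse between summer and winter while colonisation ranks hold.

7. Map and select H and C separately, checking both against loci for D. Shared positions may reflect linked genes or one gene with several effects. If H gives no reproducible loci, exclude genetic dwarfs, map inoculated height, and verify that those loci do not appear in controls.

The expected size rests on limited greenhouse evidence and may differ with your cross and isolate, so trust your own two developmental correlations over my estimate.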